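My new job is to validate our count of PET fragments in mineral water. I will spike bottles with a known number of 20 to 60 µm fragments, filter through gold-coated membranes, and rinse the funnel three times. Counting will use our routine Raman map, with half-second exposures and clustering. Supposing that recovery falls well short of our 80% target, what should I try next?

Before adding rinses, I should notice that an object only enters my total if its signal is good enough to classify. Any such rule can confuse hard to read with absent. Borders usually give the least signal, and a small object is mostly border.

So my missing PET could be sitting on the membrane, its brief spectra left unassigned. I would blame the glassware and spend weeks improving a transfer that already works. Experience with this differs between labs, so I need to test it here.

I will keep the filter, overlay the map on a darkfield photograph, rejoin split regions, and take longer spectra from visible particles that the map ignored. If they match PET, the mapping is responsible for at least part of the shortfall.

Fast maps can undercount, and tend to lose even more area, so my next attempt will take counts and sizes from the photograph, with thresholds validated against several hand-marked images. One spectrum of about 20 s near each centre will establish identity, and I will recalculate recovery from those confirmed particles.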